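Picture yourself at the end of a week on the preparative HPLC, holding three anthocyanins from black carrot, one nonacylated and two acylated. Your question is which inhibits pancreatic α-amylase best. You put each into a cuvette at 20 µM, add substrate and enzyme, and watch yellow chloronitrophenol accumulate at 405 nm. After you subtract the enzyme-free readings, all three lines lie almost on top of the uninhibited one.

You cannot rank them yet. Black carrot isolates can make product formation look faster than it is, hiding real inhibition, and your subtraction won't fix that. So measure heat. In a calorimeter at 37 °C, give 1 mM substrate one shot of enzyme, to 5 nM, with and without 100 µM isolate, and let the reaction finish. Divide baseline-corrected power by total heat and multiply by starting substrate concentration to get the rate. Labs don't all agree here, so check again at 20 µM. If only heat reveals inhibition there, rank by heat.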